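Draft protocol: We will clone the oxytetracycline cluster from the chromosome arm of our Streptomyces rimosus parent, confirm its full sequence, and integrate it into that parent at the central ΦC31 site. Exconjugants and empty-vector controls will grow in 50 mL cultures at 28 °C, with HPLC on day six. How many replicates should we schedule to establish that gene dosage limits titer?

Comments: A mutation in the cloned cluster is the obvious concern, but full sequencing covers that.

Before counting flasks, notice that the treatment changes two things and the control has neither. The intended change then collects the credit for both, however many replicates you run. Plant breeders meet this when they attribute every chromosome-doubled shoot to a drug, although shaking in solvent-containing medium can yield some without it, possibly through stress.

Your intended change is a second copy, and its companion is a new chromosomal setting. You could therefore obtain a very precise overestimate of the dosage effect. A lone relocated cluster can raise titer as far as two copies do, though it may add nothing. Findings vary between labs, so schedule a test in this parent:

1. Delete the native cluster, removing everything the construct carries if feasible, and confirm that production stops.
2. Integrate the same construct into the deletion strain and the parent. Verify location and copy number, since secondary sites can be used.
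3. Ferment several independent clones of each beside the parent and empty-vector control. Use their spread to set the final replication.
4. Compare titer distributions for empty vector (E), relocated copy (R) and two copies (D). Report R − E as the effect of relocation, and D − R as that of also having the native copy.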